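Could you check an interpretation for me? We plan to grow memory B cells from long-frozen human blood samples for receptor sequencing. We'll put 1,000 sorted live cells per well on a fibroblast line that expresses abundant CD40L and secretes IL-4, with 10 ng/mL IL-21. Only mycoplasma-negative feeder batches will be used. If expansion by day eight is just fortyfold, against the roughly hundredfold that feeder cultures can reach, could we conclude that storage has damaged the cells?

Poor growth makes most people suspect mycoplasma in the feeders, but your batch testing covers that.

My concern is that you would blame the sample while assuming that the culture is as good as it can be. A system built by piling up helpful signals needn't be, because one signal can turn costly in the presence of another. When the combination is in every well, its cost is easily mistaken for a property of the starting material.

Your feeders supply just such a combination. In cultures with IL-21, IL-4 can lower B-cell viability even at 1 ng/mL, and feeders that secrete it can roughly halve the yield. High CD40L makes matters worse, for reasons that haven't been established. Perfectly sound cells might therefore expand only fortyfold, and you could write off a usable archive.

Receptor sequencing calls for cell numbers and has no need of IgE switching, so take the IL-4 out. In your case that means changing to a CD40L line that doesn't secrete it, while keeping IL-21 at 10 ng/mL. Before committing precious vials, split a few expendable samples between the two lines at equal feeder density, and compare absolute live counts and viability on day eight. Growth should improve if the feeders were responsible. To judge storage itself, compare archived and recently frozen cells from several donors side by side, using the culture without IL-4.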